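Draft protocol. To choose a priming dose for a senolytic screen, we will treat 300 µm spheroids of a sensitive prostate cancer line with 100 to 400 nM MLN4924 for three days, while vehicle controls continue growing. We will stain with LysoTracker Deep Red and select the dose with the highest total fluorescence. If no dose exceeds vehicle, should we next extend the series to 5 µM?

Comments. The selection rule sums a signal over objects that will finish at different sizes. Whenever a second quantity feeds a score, the group with more of it seems richer in the property being sought. In learning experiments, people who cling to an old choice after rewards switch are scored as explorers, because habit also produces choices of the poorer option.

Here the second quantity is living tissue. Deep Red collects in the viable outer layers, so the large controls will look the most senescent, and a working drug will look useless. Arrest raises mean intensity only slightly, too little to offset the lost growth.

Going higher would just add killing. Total Deep Red is a viability readout that falls with ATP, and in a sensitive line it can halve by about 70 nM, below your lowest dose. Revise as follows.

1. Extend the series down to a few nanomolar, adding a caspase-3/7 probe with the drug.
2. Stain with 20 nM Deep Red and read at a fixed time, around eight hours.
3. Record total and mean fluorescence, area and roundness, then ATP in the same wells.
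4. Shortlist doses giving small, intact spheroids with preserved mean intensity and little caspase, and test those separately for senescence.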